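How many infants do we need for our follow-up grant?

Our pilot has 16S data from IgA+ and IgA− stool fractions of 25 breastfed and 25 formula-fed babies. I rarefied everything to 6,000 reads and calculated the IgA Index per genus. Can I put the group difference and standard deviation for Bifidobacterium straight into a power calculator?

Check that difference before you budget around it. The index can retain an effect of how unevenly each baby's two fractions were originally sequenced, despite their now having 6,000 reads apiece. If that unevenness tracks feeding, your effect size could be inflated or masked. Required enrollment scales with the inverse square of the effect, so a true difference half as large needs about four times as many infants.

Recover the totals from before rarefaction and define rel_depth = log2(IgA+ reads / IgA− reads). Graph it by feeding group, and graph the Bifidobacterium index against it within each group. Now fit index ~ feeding + rel_depth + batch + age + sex, test the depth term, and compare the feeding coefficient with and without it. Evidence on the bias is too limited to supply a standard correction factor.

Use the adjusted coefficient and residual standard deviation for power, bootstrapping to get a range. If the feeding groups occupy nearly separate ranges of rel_depth, resequence the pilot first. Also compare rel_depth with sorted cell counts and percent IgA+. It might partly reflect real coating, so give both estimates in the proposal.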